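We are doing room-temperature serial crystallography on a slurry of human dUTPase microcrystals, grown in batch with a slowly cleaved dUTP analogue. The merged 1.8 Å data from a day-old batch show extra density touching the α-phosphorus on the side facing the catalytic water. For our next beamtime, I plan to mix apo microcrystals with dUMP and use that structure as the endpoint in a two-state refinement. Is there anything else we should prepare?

Take your endpoint from an identical analogue slurry, aged without fresh analogue until omit maps show a clear monophosphate and no β- or γ-phosphate. Product generated there can retain its inverted pose, with an oxygen on the attack axis, even without ordered metal or leaving group. Mixed-in dUMP may bind in a relaxed orientation, leaving your peak to masquerade as an intermediate. Build the aged phosphate from omit density and refine it alongside substrate. Support for this comes from just one enzyme, so keep the dUMP run and compare the poses.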